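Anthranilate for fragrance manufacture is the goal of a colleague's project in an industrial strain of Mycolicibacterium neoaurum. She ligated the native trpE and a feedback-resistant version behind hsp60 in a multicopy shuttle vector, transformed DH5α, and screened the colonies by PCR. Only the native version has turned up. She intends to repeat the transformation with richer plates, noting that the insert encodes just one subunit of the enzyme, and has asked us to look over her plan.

The missing construct pairs an unregulated enzyme with a promoter that also works in E. coli. It may be toxic there, even as a lone subunit on rich plates. She should desalt a fresh ligation, electroporate most of it directly into M. neoaurum, and plate everything on selective agar. She should identify clones by junction PCR and sequence amplicons spanning the promoter and gene, without returning to E. coli. This extends limited evidence to another species, so running small portions of both ligations through DH5α again is a useful check.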